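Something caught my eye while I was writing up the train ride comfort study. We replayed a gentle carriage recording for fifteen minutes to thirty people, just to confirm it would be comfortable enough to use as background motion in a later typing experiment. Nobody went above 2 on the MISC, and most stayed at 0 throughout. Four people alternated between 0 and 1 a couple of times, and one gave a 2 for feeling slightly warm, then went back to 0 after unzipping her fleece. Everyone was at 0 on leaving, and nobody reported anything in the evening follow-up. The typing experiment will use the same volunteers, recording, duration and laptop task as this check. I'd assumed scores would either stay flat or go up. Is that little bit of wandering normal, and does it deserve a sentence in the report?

Yes, that wandering is normal, and your check shows that the recording is comfortable enough to use. The bottom of the MISC picks up ordinary sensations: 1 is uneasiness without typical symptoms, and 2 covers vague symptoms such as warmth. People who are repeatedly asked how they feel will occasionally notice these even in a stationary room. Scores tend to climb steadily only when the motion is provocative enough for sickness to accumulate. The single 2 went away when she unzipped her fleece, so she was very probably just warm.

It deserves a sentence or two for completeness, with the scores kept as recorded. You could write: "During the 15 minute exposure, most of the 30 participants remained at MISC 0, four fluctuated between 0 and 1, and one briefly reported 2 (warmth, which resolved on loosening clothing). All scored 0 on departure, and none reported symptoms at evening follow-up."

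Since the typing experiment uses the same people, recording, duration and task, you can go ahead as planned. Just invite people to take off warm layers before they start.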